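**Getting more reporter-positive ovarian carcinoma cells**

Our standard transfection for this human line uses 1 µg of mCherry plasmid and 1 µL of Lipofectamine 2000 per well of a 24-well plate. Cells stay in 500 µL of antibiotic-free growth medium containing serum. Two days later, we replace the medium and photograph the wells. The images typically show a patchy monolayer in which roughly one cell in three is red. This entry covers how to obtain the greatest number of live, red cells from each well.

The key step is to block caspases before transfecting. In a sensitive line, lipofection can kill half the culture or more through apoptosis, even in gentle medium. Those cells leave with the medium change and never appear in the photographs. Preventing their death can also raise the percentage expressing, for reasons that remain unsettled.

1. Confirm that your experiment does not concern apoptosis or another caspase-dependent process, because the treatment would interfere with it.
2. Dissolve the pan-caspase inhibitor Q-VD-OPh at 50 mM in DMSO so that little solvent reaches the cells. Z-VAD-FMK is an alternative.
3. **Twenty minutes before transfection, mix 1 µL into each 500 µL well.** This gives 100 µM inhibitor and 0.2% DMSO, with time for the compound to enter cells.
4. **Add the complexes without changing the medium.** Maintain the inhibitor until readout or 48 hours, whichever is sooner. Any fresh medium needs it too, or protection may lapse.
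5. For later imaging, rinse twice at 48 hours and return to normal medium. Continued dosing appears unnecessary through day four.
6. On your first attempt, run triplicates against matched DMSO and untransfected controls, adding 10 and 30 µM conditions. Support for this treatment is limited to a narrow range of cancer cells, so yours need their own check.
7. Combine each supernatant with its trypsinized monolayer so that dead cells are counted. Score mCherry and exclusion of a compatible dye such as DAPI.
8. Multiply total cells by the live fraction and by the red fraction of live cells. This is the yield you care about, so adopt the lowest dose that maximizes it. A smaller sub-G1 population confirms that apoptosis was reduced.

Interpret any signaling measurements carefully, because a surviving cell can still be a stressed cell.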